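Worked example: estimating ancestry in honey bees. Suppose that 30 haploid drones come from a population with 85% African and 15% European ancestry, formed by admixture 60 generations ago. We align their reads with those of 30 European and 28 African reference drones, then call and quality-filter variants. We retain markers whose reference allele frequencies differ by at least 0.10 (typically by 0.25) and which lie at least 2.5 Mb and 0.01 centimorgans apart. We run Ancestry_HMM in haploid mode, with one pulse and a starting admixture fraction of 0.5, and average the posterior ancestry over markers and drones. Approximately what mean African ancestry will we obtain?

Your method relies on several neighboring markers sharing an ancestry tract, so that weak evidence accumulates. Honey bees recombine at roughly 20 cM/Mb, far above human or fruit fly rates. Your 2.5 Mb spacing therefore means about 50 cM between markers, leaving only around 100 genome-wide. After 60 generations, ancestry correlation decays over roughly 1.7 cM, so each marker effectively stands alone.

That makes the starting fraction matter. Dense data would overwhelm it, but in a single-pulse run the supplied overall proportion acts as the prior. Take a typical marker with allele frequencies of 0.625 in Africans and 0.375 in Europeans. The African posterior is 0.625 with that allele and 0.375 without it. About 59% of your drones carry it, giving a mean posterior of 0.52. Frequencies of 0.25 and zero give about 0.55. Fitting a spuriously recent pulse could raise this somewhat, but averaging more drones cannot remove the shrinkage.

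You should expect roughly 0.52 to 0.55 African ancestry, far below the true 0.85. Drop the 2.5 Mb rule and keep the 0.01 cM spacing, which is about 500 bp here. Then estimate global ancestry separately from allele frequencies and supply that as the admixture fraction.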